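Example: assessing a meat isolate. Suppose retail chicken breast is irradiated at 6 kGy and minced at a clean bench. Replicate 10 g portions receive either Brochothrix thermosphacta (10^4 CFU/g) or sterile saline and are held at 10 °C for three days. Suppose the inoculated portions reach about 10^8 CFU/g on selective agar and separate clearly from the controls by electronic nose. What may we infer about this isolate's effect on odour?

My first question is whether the inoculum is really what separates the two sets of portions. A dose of 6 kGy does not guarantee sterility, and spores, some yeasts and relatively resistant bacteria such as Moraxella could survive. Selective agar would hide them, so might they be producing the odour?

To mislead me, survivors would have to reach roughly 10^7 CFU/g, and do so preferentially in the inoculated portions. I would expect this dose to reduce the usual chicken spoilers, especially the radiation-sensitive pseudomonads, by many orders of magnitude. What remains should be sparse and injured, with only three days at 10 °C to recover. More importantly, the saline controls come from the same mince and carry the same survivors, so their independent activity cannot explain the separation. Some interaction with the isolate is conceivable, but a small background population is unlikely to rival 10^8 CFU/g of Brochothrix.

I also wonder about irradiation itself, which generates sulphur compounds and lipid oxidation products in poultry. These could affect the sensors, but both groups received the same dose, so they form a shared background. Meanwhile, the isolate has gone through about thirteen doublings, which is reasonable at this temperature, and reached a density at which this species typically produces appreciable acetoin, diacetyl and related volatiles. Its metabolism is an ample explanation for the signal.

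I would therefore infer that this isolate grows well on irradiated minced chicken at 10 °C and changes its volatile profile within three days, consistent with spoilage potential. The electronic nose does not establish which compounds changed or whether people would find the smell objectionable, and the experiment does not measure the isolate's contribution among a normal competing flora. Under the conditions tested, though, attributing the odour change to the isolate is sound.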